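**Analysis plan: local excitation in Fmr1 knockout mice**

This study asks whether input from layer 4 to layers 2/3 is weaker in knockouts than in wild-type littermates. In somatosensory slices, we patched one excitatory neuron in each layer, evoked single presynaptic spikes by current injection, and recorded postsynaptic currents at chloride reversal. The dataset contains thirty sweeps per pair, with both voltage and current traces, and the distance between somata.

We will compare connection probability and unitary EPSC amplitude directly between genotypes, with inhibition left intact. For each pair, we will align sweeps to the presynaptic spike, average them including failures, and identify connections by a consistent short-latency response. Connection probability will be analyzed by mixed-effects logistic regression and log amplitude by a linear mixed model. Both will include genotype and distance, with animal as a random effect.

We considered whether altered inhibition could imitate weaker excitation. That can happen in one-photon glutamate uncaging, where a flash also drives parvalbumin interneurons that fire first and apparently prevent presynaptic spikes. Such maps can underestimate input differently across layers or genotypes, and call for brief halorhodopsin silencing of those interneurons during each flash.

Here, current is injected into one neuron and its spike is visible on every analyzed sweep. No surrounding interneurons are stimulated alongside it, so no input is hidden by that route. We therefore need neither silencing nor a correction factor. Connection probabilities will be reported as lower bounds because slicing removes some axons.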